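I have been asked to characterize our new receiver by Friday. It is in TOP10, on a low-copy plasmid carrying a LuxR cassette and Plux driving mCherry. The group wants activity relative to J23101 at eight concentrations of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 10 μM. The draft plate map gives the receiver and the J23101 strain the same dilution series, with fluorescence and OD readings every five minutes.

Above all, I must take my denominator from reference wells that get solvent without AHL. LuxR plus AHL can repress J23101, modestly at nanomolar doses and perhaps severalfold near the top of my range. A fractional loss r inflates Relative Promoter Units (RPU) by 1/(1 − r). Dividing dose by dose would therefore change both the height and the shape of my curve.

First, I'll confirm that the reference shares the receiver's backbone, reporter, ribosome binding site and promoter–reporter junction. I want the same LuxR cassette in the same position too, since its burden can lower expression without slowing growth. Our cells make no AHL. If they did, I would leave LuxR out of the reference and measure its burden separately.

Next, I'll run the receiver at all eight doses beside the solvent-only reference, keeping the solvent concentration equal. I'll subtract the backgrounds from fluorescence F and OD, then average S = (dF/dt)/OD over exponential growth.

Then I'll calculate RPU = S(receiver at each dose)/S(solvent-only reference), using one denominator throughout.

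The dosed reference wells can stay, but only as a diagnostic. I'll add J23101 without LuxR and PlacIQ with LuxR, each with and without AHL. For J23101 with LuxR, r = 1 − S(with AHL)/S(without AHL). If the drop needs both components and PlacIQ holds steady, it is specific repression. If PlacIQ also falls, I'll suspect a global effect. Healthy growth curves won't settle this.

I also need to look up what drives luxR. If it is J23101, J23102 or J23104, it needs the same check.

The evidence for this repression is narrow and its mechanism is unknown, so I won't borrow a correction factor. My report will give my own r and state that the reference carried LuxR and received no AHL.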